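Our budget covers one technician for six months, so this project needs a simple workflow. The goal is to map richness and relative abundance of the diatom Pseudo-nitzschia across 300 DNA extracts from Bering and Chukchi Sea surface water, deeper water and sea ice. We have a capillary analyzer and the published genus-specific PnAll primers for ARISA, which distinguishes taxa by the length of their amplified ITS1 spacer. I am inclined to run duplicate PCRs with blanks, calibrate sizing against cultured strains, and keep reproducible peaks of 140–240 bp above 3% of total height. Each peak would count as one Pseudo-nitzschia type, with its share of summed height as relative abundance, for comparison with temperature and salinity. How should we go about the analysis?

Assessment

Your peak heights will reflect ITS1 copies after amplification, which is some distance from cell numbers. Ribosomal copy number differs among species, and late PCR cycles tend to compress differences between templates. Consistent conditions should still preserve broad trends, provided you describe them as shares of amplified signal. Sizing drift between runs worries me less, since internal standards and your cultured strains should control it. The 3% cutoff will hide rare types, but it is workable if richness means common types detected.

The harder question is what produces each peak. Primers are genus-specific only against the diversity used to design and test them, and ribosomal sequences keep diverging among populations. Sea ice and Arctic water can be rich in Fragilariopsis, a very close relative of Pseudo-nitzschia, alongside other poorly sequenced diatoms. Where the target is scarce, even a mismatched template can amplify, and once copied it carries perfect primer sites for every later cycle. I cannot say that this will happen with PnAll, but such a product could fall within 140–240 bp, repeat in both duplicates and be absent from blanks. Your cultures would not expose it.

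That matters because a false peak adds to richness and lowers every genuine share. If it comes from ice algae, it will also track cold, melt-freshened water and mimic the ecological pattern you are seeking. Likewise, two species can share a length, while one species can yield several.

I would keep ARISA for all 300 extracts, but treat peaks as unidentified until checked, as I think misassignment is a substantial risk. First, outsource amplicon sequencing of about 20 to 30 extracts spanning both seas, all three habitats and the recurring peaks, then match sequence identity to fragment length. Second, calculate richness and shares only from confirmed Pseudo-nitzschia peaks, merging variants and flagging shared lengths, before comparing them with temperature and salinity within each habitat. That should fit your technician's six months.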